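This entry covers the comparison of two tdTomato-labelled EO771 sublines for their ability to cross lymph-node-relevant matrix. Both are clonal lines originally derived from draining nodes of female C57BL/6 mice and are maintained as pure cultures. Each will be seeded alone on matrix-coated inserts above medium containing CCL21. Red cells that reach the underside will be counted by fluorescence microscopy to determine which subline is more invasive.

Count the tdTomato-positive cells in the usual way. Extra care is needed when this reporter is measured in the draining nodes of tumour-bearing mice, where follicular dendritic cells accumulate it and sinus macrophages also contain it. Red signal in that tissue overstates the number of tumour cells. These inserts, however, hold only pure tumour cultures. Although the lines came from nodes, there are no host cells present to acquire the protein, so staining for follicles or their networks would add nothing.

1. Inspect both lines for uniform fluorescence before starting, because a line with many dim cells would be undercounted.
2. Harvest the cultures at similar confluence and seed equal numbers of viable cells, so that differences in input do not appear as differences in invasion.
3. Use the same batch and amount of matrix on every insert, since the thickness of the barrier affects passage.
4. Include inserts without CCL21 to measure baseline movement, and seed ordinary wells in parallel to reveal any difference in growth during the assay.
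5. Incubate all inserts for the same time, because cells continue to cross throughout the experiment.
6. Swab the upper surface of each membrane to remove cells that have not crossed. Fix with formaldehyde, which preserves the fluorescence, and stain with DAPI to help separate touching cells.
7. Image the same preset positions on every underside with constant settings, so that the choice of fields does not bias the result.
8. Count red cells with a nucleus, average the replicate inserts, and repeat on separate days, because independent experiments are the unit of comparison.

Take each red, nucleated cell as a tumour cell, and compare the sublines directly on the mean number per field.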